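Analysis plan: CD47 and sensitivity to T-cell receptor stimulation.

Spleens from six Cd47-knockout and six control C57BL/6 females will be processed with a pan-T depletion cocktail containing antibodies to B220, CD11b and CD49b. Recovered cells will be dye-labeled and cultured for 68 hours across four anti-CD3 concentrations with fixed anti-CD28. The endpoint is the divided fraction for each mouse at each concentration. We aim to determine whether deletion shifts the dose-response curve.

Every sample will be stained for CD3, CD4, CD8 and NK1.1 after isolation and again at 68 hours. Immature NK cells without the cocktail's targets survive depletion, are more abundant in knockouts, and divide more in knockout cultures, so an ungated curve could shift without any change in T cells. We will report CD3−CD4−CD8−NK1.1+ frequencies by genotype and seed the target T-cell count divided by CD3+ purity. Because stimulation reduces surface CD3, endpoint gates will use NK1.1-negative CD4+ and CD8+ cells. As the bias has not been quantified, ungated curves will be shown alongside.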